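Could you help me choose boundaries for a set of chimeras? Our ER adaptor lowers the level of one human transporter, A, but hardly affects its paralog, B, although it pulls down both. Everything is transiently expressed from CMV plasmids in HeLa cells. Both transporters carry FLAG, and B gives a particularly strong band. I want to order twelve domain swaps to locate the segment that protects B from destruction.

Hold the order until you know that B is resistant at lower expression. A CMV-driven substrate can bind an abundant adaptor and still persist, probably because the endogenous factors that ubiquitinate it and pull it from the ER are fully occupied. Your swaps could end up mapping what makes B express well.

1. Put A and B under a moderate promoter, such as SFFV U3, and confirm that their levels drop. Leave the adaptor under CMV. This matters most, since using less CMV plasmid can still leave some cells overloaded.

2. Clone an unrelated FLAG protein into the same vector as a control.

3. Transfect each transporter at 50, 100, 250 and 500 ng per well of a six-well plate, with and without a fixed amount of adaptor. Balance total DNA with empty vector.

4. Calculate the surviving fraction as (transporter with adaptor / transporter alone) / (control with adaptor / control alone). A fraction that shrinks with decreasing expression means degradation was being masked. Select the lowest quantifiable level on the plateau, aiming for similar amounts of A and B protein.

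5. With those levels fixed, titrate the adaptor. Use enough to remove A clearly, because a large excess may eliminate a normally resistant protein and erase a real difference.

6. Run a chase on both, with A as the sensitive reference.

If B now disappears like A, there may be no protective segment to find. If it persists, order reciprocal swaps of the luminal, membrane and cytosolic regions in the weaker vector, and check each chimera's expression before scoring it. Save the CMV versions for pull-downs, where lingering complexes help.

The support for changing promoters is qualitative and limited to one effector and substrate family. Comparing your old constructs with the results of step 4 will show whether it matters for these transporters.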